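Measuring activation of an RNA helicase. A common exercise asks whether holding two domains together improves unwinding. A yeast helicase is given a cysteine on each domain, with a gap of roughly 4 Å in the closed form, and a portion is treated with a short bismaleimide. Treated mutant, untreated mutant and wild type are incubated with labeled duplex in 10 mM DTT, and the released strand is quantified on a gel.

A quick comparison of the mutant lanes could wrongly suggest that closure hardly matters. Expect the untreated protein to be closed too, because neighboring cysteines can form a disulfide that may outlast 10 mM DTT. Test all three proteins across 0–150 mM fresh DTT, which leaves the chemical crosslink intact. Adopt the lowest concentration at which untreated activity, relative to treated, settles at a minimum, and retain it throughout both reactions. More than 50 mM may be necessary. Because support is limited to one enzyme, confirm reduction on a nonreducing gel using acid-quenched, alkylated samples and oxidized and reduced standards.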